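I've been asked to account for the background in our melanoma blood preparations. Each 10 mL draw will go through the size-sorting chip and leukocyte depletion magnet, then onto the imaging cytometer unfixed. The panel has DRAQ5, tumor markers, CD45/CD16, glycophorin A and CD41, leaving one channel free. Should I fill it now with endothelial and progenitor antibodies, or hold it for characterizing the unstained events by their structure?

Every antibody on that list presumes that a DNA signal comes wrapped in a cell. Nothing upstream guarantees it. A sorter passes whatever is big enough, and depletion takes away only what offers a handle, so large remnants with no outer membrane get through both. For the same reason, they ignore each new surface antibody.

Here those remnants would be bare nuclei. After this kind of enrichment they can be roughly half the background, far more than erythroblasts, though the evidence for that share is thin. With the extra antibodies I'd spend my last channel on rare cells and could still have the biggest group unnamed.

So I'll take the second route, using brightfield and giving the channel to fluorescent concanavalin A, which binds the nuclear envelope's sugars. I'll titrate it on isolated nuclei and intact cells, since surfaces can bind it too. Among tumor-marker-negative events, those above the lectin threshold and below all three lineage thresholds count as bare nuclei. Together with leukocytes, erythroblasts and megakaryocytes, they can cover over 90%. If I fall far short, I'll recheck staining and thresholds before ordering rarer markers.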